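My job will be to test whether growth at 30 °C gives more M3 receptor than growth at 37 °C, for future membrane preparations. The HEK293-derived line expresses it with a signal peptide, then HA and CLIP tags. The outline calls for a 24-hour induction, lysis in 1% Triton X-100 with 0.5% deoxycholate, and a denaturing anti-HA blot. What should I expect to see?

I'm being asked for an overall yield, but the protein will exist at different stages of processing, and I have just one way of seeing it. If that way favours one stage, I'll measure a subset and call it the whole. I remember the trouble with detergent agarose gels, which show large, resistant aggregates so much better than small assemblies that different samples can look the same. The chemistry is unrelated, but the error of inference would carry over.

Which subset would I get? Reasoning won't tell me, but on this construct anti-HA is known to be capable of missing the abundant mature, N-glycosylated receptor, even denatured. Why is unresolved. So I may see one respectable band representing only the immature pool. If cooling changes the fraction that matures, I could pick the worse temperature.

I'll use anti-SNAP/CLIP, and expect a major band around 110 kDa with a fainter one below. Alongside parental and uninduced cells, I'll run a culture given about 6 µM tunicamycin for the whole induction, where the upper band should yield to the lower. Then I'll subtract background and compare temperatures by (mature + immature) / loading signal.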